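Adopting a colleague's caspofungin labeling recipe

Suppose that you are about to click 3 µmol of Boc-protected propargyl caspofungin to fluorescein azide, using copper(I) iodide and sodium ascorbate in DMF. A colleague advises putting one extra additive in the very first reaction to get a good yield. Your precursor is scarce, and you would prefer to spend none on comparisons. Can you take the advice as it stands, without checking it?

Follow the advice, but keep the check. The additive to use is 2,2′-bipyridine. Despite its Boc groups, this alkyne can remain entirely uncoupled without a ligand, while bipyridine can bring the isolated yield to around three quarters. Results are not the same in every lab, however, so confirm the benefit at your own bench.

1. Dissolve the alkyne with 6 µmol of azide in 375 µL of DMF. This gives 8 mM alkyne and a twofold supply of dye.
2. Set aside 15 µL. The comparison then costs only 4% of your precursor.
3. Add bipyridine to the main portion only, because protection alone may leave you with nothing. Try 0.2 equivalents, as the best amount is unsettled.
4. Give each portion copper(I) iodide and sodium ascorbate, starting with 0.2 and 0.4 equivalents. Matching these isolates the ligand's effect.
5. Leave both at room temperature for four hours and compare them by LC-MS, which shows directly whether triazole has formed.
6. If the main portion does better, adopt bipyridine as your standard condition.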